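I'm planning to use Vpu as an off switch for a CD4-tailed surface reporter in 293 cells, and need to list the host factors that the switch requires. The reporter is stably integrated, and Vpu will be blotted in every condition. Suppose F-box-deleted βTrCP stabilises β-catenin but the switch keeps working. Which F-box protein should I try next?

Variable Vpu expression would show on your blots, so set that aside. I'd question the step from "my inhibitor changed nothing" to "its target is dispensable". That holds only if the inhibitor blocks the particular activity being measured, which success elsewhere can't establish.

β-catenin thus vouches for nothing about your reporter, and you could omit the very factor the switch needs. For reasons still unknown, the deletion construct can rescue one substrate and fail on another dependent one, even as you raise the dose.

Stay with βTrCP. Remove both paralogs by CRISPR, confirm all alleles by sequencing, and put each back in its own stable line. Your list may need to name one, since Vpu degrades CD4 mainly through βTrCP2. A dependent switch should weaken in the knockout and work again after the relevant add-back. Test the ligase-binding serine mutant alongside normal Vpu in these lines. If they still differ in the knockout, consider the mutant's loss of AP-1/AP-2 binding before invoking a second ligase.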